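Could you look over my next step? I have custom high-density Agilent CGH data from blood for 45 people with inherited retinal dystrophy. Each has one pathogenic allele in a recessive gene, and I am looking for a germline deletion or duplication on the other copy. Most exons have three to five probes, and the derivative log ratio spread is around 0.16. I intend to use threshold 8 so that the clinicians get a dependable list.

Run ADM-2 at 6, with Fuzzy Zero off, and clean the list by probe height afterwards. Admit anything with at least two probes averaging beyond ±0.3. Keep it if a third of its probes hit +0.5 or −0.8, as appropriate, insisting on two when there are only three. Then look through each patient's plots, called or not.

The score rewards length, so 8 can preserve broad, faint artifacts while sacrificing perhaps half your real variants, particularly single exons. The height limits are provisional, so test them on known single-exon carriers, and confirm findings by qPCR.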